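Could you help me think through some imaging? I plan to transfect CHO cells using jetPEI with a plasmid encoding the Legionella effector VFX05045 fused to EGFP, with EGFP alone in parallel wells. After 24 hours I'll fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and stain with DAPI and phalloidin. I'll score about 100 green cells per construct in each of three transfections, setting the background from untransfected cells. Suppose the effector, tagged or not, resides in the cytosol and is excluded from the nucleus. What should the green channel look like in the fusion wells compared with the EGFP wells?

The fusion wells should show diffuse green cytoplasm with a darker nucleus, the dark area matching the DAPI stain. In the EGFP wells, green should fill both cytoplasm and nucleus, with the nucleus often looking as bright or somewhat brighter.

EGFP is about 27 kDa, small enough to diffuse through nuclear pores, so it reaches both compartments well within 24 hours. Attached to an effector that stays in the cytosol and out of the nucleus, it follows that distribution. The signal should extend through the cell body outlined by phalloidin, fading at the thin edges, without consistent puncta or a pattern tracing the actin fibres. Paraformaldehyde crosslinks soluble proteins well enough for this contrast to survive the subsequent Triton step.

Could cleavage of the fusion change the picture? Released EGFP would enter the nucleus and make the fusion wells look more like the controls. However, it would have to account for a large share of the fluorescence to erase the contrast, and nothing you describe suggests that this construct is unusually unstable. A little clipping would only add faint nuclear signal, while complete degradation would just make cells dimmer. Neither would create a dark nucleus, so I would still expect clear exclusion.

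When you score, compare the nucleus with the adjacent cytoplasm within each cell, since expression varies widely after transient transfection and the fusion may be dimmer overall. After background subtraction, the nuclear to cytoplasmic ratio should be roughly one or a little higher for EGFP, and clearly below one for the fusion. The nucleus need not be black, particularly in widefield images, because cytoplasm above and below it contributes light. Most green cells in each of the three fusion transfections should show this pattern of a dim nucleus surrounded by green cytoplasm.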